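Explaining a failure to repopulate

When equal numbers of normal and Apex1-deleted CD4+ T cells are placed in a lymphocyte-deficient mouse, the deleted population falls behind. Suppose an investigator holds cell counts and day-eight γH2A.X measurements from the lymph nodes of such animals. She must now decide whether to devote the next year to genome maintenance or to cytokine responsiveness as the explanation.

Most investigators would first look for increased γH2A.X in the mutant and, finding none, turn to cytokines. That would discard the repair hypothesis on a result it actually predicts. Vigorous T cell proliferation produces abundant γH2A.X through replication and repair signaling. Apex1 loss lowers it, probably through some combination of reduced incision, reduced cycling and selective death, even as abasic sites build up.

Base the decision on separate measurements. On day four or five, sort both genotypes by division number and measure abasic sites with an aldehyde-reactive probe, paying most attention to cells that have divided at least three times. Around day five, measure annexin V binding and cleaved caspase-3. Excess lesions and apoptosis in a dimly stained population favor the genome maintenance project. Rescue by full-length Apex1, with none from an endonuclease-dead form, would strengthen that choice.

The reduction in staining has not been seen uniformly across laboratories. Check it in the existing files by calculating mutant intensity over normal intensity for each host, anticipating a value under one.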